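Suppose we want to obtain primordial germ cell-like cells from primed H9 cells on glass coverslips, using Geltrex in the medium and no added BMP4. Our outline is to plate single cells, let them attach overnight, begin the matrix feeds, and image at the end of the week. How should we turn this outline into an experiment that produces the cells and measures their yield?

The overnight wait is the detail that stands out. Next-day overlays leave mostly epiblast-like or amniotic structures on day 5, without germ cell-like cells, whereas two-hour overlays produce them by day 3.

Consider how a count arises. Amnion-like cells induce germ cell identity in their neighbours, yet they form under both schedules. Morphology therefore cannot stand in for yield, which we define as F = cells co-expressing TFAP2C, NANOG and SOX17 / all cells.

Each F belongs to a schedule and a scoring day. To compare schedules, we must hold the day fixed, so we calculate D = F(early) − F(late) on days 3 and 5. D measures the whole schedule, since timing, the likely cause, remains entangled with ROCK inhibitor overlap.

The procedure follows. Plate one suspension at 30,000 cells/cm² on 1% Geltrex in mTeSR with 10 µM Y-27632. Give half the coverslips 4% Geltrex at two hours, maintaining the inhibitor. From 24 hours, feed all of them daily with inhibitor-free 4% Geltrex medium.

If late coverslips catch up, waiting merely postpones induction. If D is clearly positive twice, use the early schedule.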